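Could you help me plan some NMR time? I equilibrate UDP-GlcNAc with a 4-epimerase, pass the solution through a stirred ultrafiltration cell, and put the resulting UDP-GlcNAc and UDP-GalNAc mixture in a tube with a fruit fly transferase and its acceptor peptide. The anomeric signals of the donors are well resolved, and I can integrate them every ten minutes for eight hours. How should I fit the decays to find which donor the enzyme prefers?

Book a control run before fitting anything: filtrate plus extra UDP-GlcNAc, with no transferase, for all eight hours. The extra donor displaces the equilibrium, so growth of the UDP-GalNAc signal exposes any remaining epimerase. Filtrate alone would look stable either way.

Membranes can let through enough activity to keep your donors interconverting. A transferase using only one would then pull down both signals, and NMR would show that just as convincingly as real dual specificity. How often filters fail like this is unknown, as the evidence comes from a single system.

If the control drifts, try heating or affinity capture, verify that the donors are intact, and repeat it.

In the main run, integrate the glycopeptide signals from the earliest spectra and establish which sugar was attached, checking for overlap. Two decays feeding one product point to interconversion. Confirm the assignments with each pure donor, and compare donor loss with glycopeptide and UDP formation against a transferase-free tube. Until interconversion is excluded, the fitted rates cannot give you a preference.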